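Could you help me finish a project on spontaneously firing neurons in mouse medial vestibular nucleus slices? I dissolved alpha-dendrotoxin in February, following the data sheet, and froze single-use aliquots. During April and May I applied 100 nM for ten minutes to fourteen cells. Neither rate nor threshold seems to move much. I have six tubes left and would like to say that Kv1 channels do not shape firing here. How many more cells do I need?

Spend the next tube on testing the toxin. Your stock was over a month old before the first recording, and dendrotoxin may lose potency within weeks despite correct preparation and freezing. If yours did, extra cells would only make an underestimate more precise.

1. List the stock's age at every recording and plot each cell's response against it. A shrinking response suggests decay. A flat plot offers little comfort, since you have no recordings with young stock.
2. Run a leftover aliquot through your usual perfusion lines onto a cerebellar slice. Leave inhibition unblocked and look for increased spontaneous inhibitory currents in Purkinje cells. A clear response supports your spring data. A failure leaves them unresolved, because you cannot tell when activity disappeared.
3. Unless the leftovers work, repeat with newly dissolved toxin, checked in the same way. Set any age exclusion beforehand and finish within about four weeks. That window is a precaution with no decay curve behind it, so trust your positive control over the calendar.
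4. In the vestibular recordings, block fast synaptic transmission to remove effects on transmitter release. Measure spontaneous rate with no injected current.
5. Before comparing spikes, use steady current to return the interspike voltage to its control value. Working toxin may lower threshold by just 1.5 to 4 mV, which sodium channel inactivation in a depolarized cell can mask.
6. Align at least 50 spikes per condition on their peaks, average them, and take threshold where dV/dt reaches 10 V/s.
7. Deliver increasing one-second current steps and find the maximum sustained rate in the last 200 ms. It can drop even when spontaneous firing rises.
8. Examine cells individually, as opposite shifts in spike width or interspike voltage can cancel.

You can report little contribution to somatic firing if the toxin proves active and your confidence intervals exclude meaningful changes. Until then, give the measurements and stock ages and describe the outcome as inconclusive.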